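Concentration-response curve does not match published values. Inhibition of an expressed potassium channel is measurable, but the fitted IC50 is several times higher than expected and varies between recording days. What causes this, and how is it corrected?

The likeliest cause is that less compound reaches the cells than intended. Hydrophobic inhibitors stick to tubing and reservoirs or precipitate, and the loss varies by day. Make fresh dilutions in glass from a fully dissolved DMSO stock, keep DMSO constant at about 0.1%, and use short PTFE lines primed with each solution.

Next comes incomplete equilibration, which underestimates block at low concentrations. Keep pulsing until the current plateaus, often five minutes or more, and measure rundown in vehicle controls.

Recording conditions also matter. Match the published voltage protocol, pulse frequency, temperature, external potassium and subunits. Check the channel's species too, since a blocker of the human channel can be much weaker on another version, as JNJ303 is on zebrafish Kv7.1/KCNE1, though this would not explain variation between days. Oocytes commonly give IC50 values several times higher than mammalian cells, so compare like with like. Large currents add errors that vary with expression, so in patch recordings compensate series resistance by 70 to 80% and keep the remaining voltage error below 5 mV. Subtract leak and endogenous current, and fit five or more concentrations spanning both plateaus.

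To separate these, apply one concentration near the IC50 for longer, then add a fresh solution directly to the bath. Block that keeps growing indicates slow equilibration, while a further increase on direct addition indicates delivery loss. Run a reference blocker daily too, since a shift in both compounds implicates the system. If the discrepancy persists, have the bath concentration measured by LC-MS. A stable two- to threefold difference between laboratories is ordinary.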